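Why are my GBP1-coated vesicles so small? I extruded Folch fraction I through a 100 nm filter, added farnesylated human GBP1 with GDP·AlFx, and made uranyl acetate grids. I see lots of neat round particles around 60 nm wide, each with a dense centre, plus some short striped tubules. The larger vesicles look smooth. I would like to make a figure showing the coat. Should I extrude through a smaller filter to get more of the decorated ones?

Keep the filter and change the lipid. Your small particles are very probably protein alone. Free GBP1 polymers look like discs about 59 nm across from above, with a hub and outer ring, and like short tubes with 8 nm layers from the side. Your liposomes are the smooth objects.

The farnesyl groups can enter either a bilayer or the polymer's interior, and with Folch I the polymer usually wins. Spiking in 10% PS or PI(4,5)P2 won't help, because negative charge is not enough. Here is what I would do.

Make fresh 100 nm liposomes from brain polar lipid extract. If you are tied to Folch, try it with 25% cholesterol, which restores binding for reasons still unproven, and keep polar extract as your positive control. Set up a tube without lipid too. Finding the same particles there would show that they need no membrane.

Mix 10 µM GBP1 with 0.5 mg/ml lipid in a magnesium buffer. Give it 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. Don't swap in GTP if you want lasting coats.

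Skip the spin assay, since polymers pellet by themselves. Use FRET, with Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles. Excite at 495 nm, subtract the rhodamine's directly excited emission, and see whether I590/(I590 + I520) climbs on activation. Titrate protein until it levels off for each lipid, which takes around 10 µM on polar extract.

Then dilute tenfold, stain, and look between vesicles as well as around them. For your figure, you want a roughly 28 nm fringe tracing the membrane, backed by a FRET rise. All these sizes are cryo-EM values, so allow some leeway.

Experience varies between labs, so run your current Folch alongside to see whether this holds for you.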